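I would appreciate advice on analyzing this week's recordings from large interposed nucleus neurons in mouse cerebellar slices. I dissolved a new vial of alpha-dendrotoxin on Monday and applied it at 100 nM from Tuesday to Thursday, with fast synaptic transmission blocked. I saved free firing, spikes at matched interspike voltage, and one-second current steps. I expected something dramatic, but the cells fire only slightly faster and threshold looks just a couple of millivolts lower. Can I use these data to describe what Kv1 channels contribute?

Measure the change within each cell and take its modest size at face value. In these neurons, working toxin typically lowers threshold by around 1.5 to 4 mV and increases spontaneous firing by around 15 to 20 percent, so your description fits ordinary block.

Small responses raise concern about lost potency when dissolved toxin has been stored for more than roughly four weeks without an activity check. That boundary is uncertain, but yours was at most three days old, and it produced the expected response in a known responder. There is no reason to order another vial or redo the week.

1. Begin with threshold in the sweeps where interspike voltage was matched. These avoid the extra sodium channel inactivation that can disguise a decrease. For each cell and condition, align no fewer than 50 spikes by their peaks, average them, and note the voltage at which the upstroke reaches 10 V/s. Subtract the baseline value from the toxin value.
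2. Use the sweeps without injected current for spontaneous rate. The percentage change is 100 times the difference between toxin and baseline rates, divided by the baseline rate.
3. For each current step, calculate the rate during its last 200 ms, and compare the highest sustained values. A lower maximum is compatible with faster spontaneous activity.
4. Draw a line connecting each cell's two measurements. Do this for spike width and interspike voltage as well, since cells can move in opposite directions while the mean stays still.
5. Give mean paired changes with confidence intervals, and list the concentration, exposure time, synaptic blockers, and stock age in your methods.

If the intervals support the shifts you see by eye, report that dendrotoxin-sensitive Kv1 channels modestly raise threshold and restrain spontaneous firing in these cells. Describe any measure with a wide interval as unresolved.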